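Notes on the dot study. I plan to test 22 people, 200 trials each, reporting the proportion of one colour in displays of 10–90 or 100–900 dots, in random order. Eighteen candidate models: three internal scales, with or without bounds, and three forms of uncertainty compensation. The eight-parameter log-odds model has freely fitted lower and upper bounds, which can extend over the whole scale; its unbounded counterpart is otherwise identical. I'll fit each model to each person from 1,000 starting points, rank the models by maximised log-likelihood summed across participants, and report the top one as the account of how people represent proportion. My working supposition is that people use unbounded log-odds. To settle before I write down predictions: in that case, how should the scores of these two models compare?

Each response passes from the displayed proportion through the internal scale and noise into a likelihood. Bounds placed beyond the displayed range clip nothing, so the bounded model can reproduce every unbounded fit. Moving them inward can also absorb chance compression in responses to extreme displays. Maximisation keeps each such gain, and summation accumulates the gains without charging for the two extra parameters.

This advantage need only exceed zero to decide the ranking. Because the true bounds lie at the edge of the parameter space, some people will tie, while others gain up to a few log-likelihood units. The total might be roughly 5–20 units. Failed optimisation could hide it, but that is unlikely with 1,000 starts, and starting from the unbounded solution would prevent it.

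The prediction should therefore be that the bounded model scores at least as high for every person, and almost certainly higher overall, even if everyone uses unbounded log-odds. The planned ranking would then report bounds that do not exist. Compare held-out likelihood instead, where the unbounded model should match or slightly beat its rival, or calibrate the observed gain by fitting both models to data simulated from the unbounded fits.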